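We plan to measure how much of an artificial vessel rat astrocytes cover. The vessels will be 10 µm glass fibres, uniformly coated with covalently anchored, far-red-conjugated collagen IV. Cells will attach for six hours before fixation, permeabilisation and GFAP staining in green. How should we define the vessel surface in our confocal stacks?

Your cells will lie over the obvious outline marker, and overlying material can exclude a detection reagent. Radicals used to strengthen magnetic resonance signals can fail on unground fungus, probably for lack of access. Something similar may explain why GFAP-rich vessels in fixed rat brain often lack collagen IV staining, making coverage read low.

For that to happen, though, a reagent must have to reach the collagen after it is covered. Yours carries its dye before any cell arrives.

Make an ordinary collagen IV mask from the far-red channel. Set one contact distance using clearly attached processes, keep it for all cultures, and divide the surface within that distance of GFAP by the total fibre surface.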